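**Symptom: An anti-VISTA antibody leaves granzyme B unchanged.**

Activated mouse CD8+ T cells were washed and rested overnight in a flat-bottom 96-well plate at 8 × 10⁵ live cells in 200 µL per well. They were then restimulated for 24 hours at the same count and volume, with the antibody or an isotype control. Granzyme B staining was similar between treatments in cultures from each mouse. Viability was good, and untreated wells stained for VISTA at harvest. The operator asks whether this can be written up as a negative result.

The seeding works out to 4 × 10⁶ cells/mL, during both the rest and the assay. That matters because activated mouse CD8+ cells lose surface VISTA within a day of being reseeded below about 3 × 10⁶/mL, as happens in a routine split. An antibody can then appear inactive simply because it has nothing to bind. These cultures were never that dilute. Although the threshold is approximate and comes from one laboratory, the harvest stain independently shows that the target was present. There is no reason to change the culture conditions, so handle this like any other negative result.

1. Review the gating for live, single CD8+ cells, and apply the same gates to both treatments.
2. Confirm that granzyme B was above background and within the detector's range, with room to move in either direction.
3. Check the records to confirm that the antibody recognizes mouse VISTA, was stored properly and was used at a concentration expected to occupy its target. The isotype control should have been used at the same concentration.
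4. Average the technical wells for each mouse and treatment. Count the mouse as the biological replicate.
5. Subtract the isotype value from the antibody value for each mouse. Calculate the mean paired difference and its confidence interval.
6. Compare that interval with the smallest change that would matter biologically. If it includes such a change, describe the result as imprecise and consider more replicates.
7. Report the clone, dose, stimulus, timing, seeding density and VISTA staining alongside the result.

If these ordinary checks pass, state that the antibody had no detectable effect on granzyme B in VISTA-positive cells under the conditions tested. Keep the claim to this antibody and this readout.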